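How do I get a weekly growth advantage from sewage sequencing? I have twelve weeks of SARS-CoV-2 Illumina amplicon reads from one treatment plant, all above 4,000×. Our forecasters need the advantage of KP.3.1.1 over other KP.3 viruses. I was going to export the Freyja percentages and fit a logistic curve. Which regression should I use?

A curve through those percentages could give you a precise but wrong slope. Freyja represents each lineage with one barcode, whereas circulating genomes have extra mutations, some shared with close relatives. Abundance can leak between your groups, and as the circulating genomes change, the leak changes and can resemble growth. Neither 4,000× coverage nor bootstrapping exposes this.

Rebuild the proportions before regressing. Run WEPP on each sample with your primer positions, reference and the full lineage-labeled mutation-annotated tree covering those weeks. It selects individual haplotypes and fits their abundances. Add up KP.3.1.1 and its descendants, including MC aliases, as c, and all other KP.3 as p. If haplotypes your reads cannot distinguish span both groups, pool them and report that this advantage cannot be estimated.

Otherwise, fit ln(c/p) = a + s × week over weeks when both are well detected. The ratio grows by exp(s) − 1 per week. Before passing that on, simulate a series from real genomes with a known slope and confirm that you recover it.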